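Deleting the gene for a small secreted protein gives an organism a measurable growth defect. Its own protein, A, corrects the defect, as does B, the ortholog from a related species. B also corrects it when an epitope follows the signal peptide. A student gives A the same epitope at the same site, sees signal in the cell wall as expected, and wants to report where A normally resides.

**Is tagged A known to be active?**

No. Interchangeable orthologs can differ completely in tag tolerance, and inactive fusions can localize correctly.

**What should the student do next?**

Quantify rescue against wild type, mutant and untagged complement. Anticipate total failure by also trying a shorter tag and another site, and by maintaining tagged B.

**What if no version of tagged A rescues?**

Image functional tagged B as a declared surrogate. Confirm the location by fractionating wild-type material and blotting for untagged A, with compartment markers and a cell rupture control.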